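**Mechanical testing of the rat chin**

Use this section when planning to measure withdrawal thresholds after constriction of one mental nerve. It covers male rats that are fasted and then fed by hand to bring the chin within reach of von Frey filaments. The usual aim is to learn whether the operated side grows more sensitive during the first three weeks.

The unoperated side is a moving reference. In fasted, hand-fed male Sprague–Dawley rats, its threshold roughly doubles within three weeks of constriction while the operated side's stays stable, mimicking hypersensitivity.

1. Schedule three preoperative baselines and a sham group, because these reveal which side moves.
2. Train rats for 12 days to rear and eat biscuit continuously, withdrawing it for snatching, so that the chin stays exposed. Exclude non-learners and consistent responders to the weakest filament.
3. Test blind, to avoid bias, in the home cage after an overnight fast. Feed afterwards, and repeat every few days.
4. Use 1.6, 2, 4, 8, 15, 26, 33 and 40 g, because thresholds lie near or above the 15 g paw limit.
5. Bracket the threshold from 8 g, pressing perpendicularly to bending. Move down after a flinch or fast withdrawal, and otherwise up. Calculate the 50% threshold from six stimuli around it, scoring non-responders as 40 g.
6. Plot each side's raw values to expose drift, extending the series if they cluster at 40 g.
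7. Record hypersensitivity only when the operated side falls relative to its baseline and shams.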